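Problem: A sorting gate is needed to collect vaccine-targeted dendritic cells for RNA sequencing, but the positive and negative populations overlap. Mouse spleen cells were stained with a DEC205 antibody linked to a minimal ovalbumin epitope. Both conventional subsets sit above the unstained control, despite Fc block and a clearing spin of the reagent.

Remedy: Establish what is binding before tightening the gate. The coupled epitope can stick to receptor-negative dendritic cells, even on ice, and contaminate your sort. Preincubate aliquots for 15 minutes with free unlabelled peptide (15 µM), unlabelled antibody (100 µg/ml), or both. Stain with your reagent and, separately, an equally loaded isotype. Peptide binding is indicated when free peptide largely erases isotype staining while antibody blockade leaves residual signal. In that case, switch to genetically fused antigen or a longer peptide, and retest before sorting. Evidence covers only one epitope, so check each new one.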